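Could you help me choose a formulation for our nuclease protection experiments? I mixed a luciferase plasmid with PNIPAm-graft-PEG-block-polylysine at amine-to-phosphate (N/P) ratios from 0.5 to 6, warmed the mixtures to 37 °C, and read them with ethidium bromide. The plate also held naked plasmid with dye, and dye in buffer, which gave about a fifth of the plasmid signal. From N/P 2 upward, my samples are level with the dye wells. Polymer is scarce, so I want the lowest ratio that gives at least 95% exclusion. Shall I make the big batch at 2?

Run one more plate before committing your polymer. This kind of copolymer can dim ethidium by about a quarter with no DNA present. Your samples may therefore have a lower background than your dye wells, with fluorescence from accessible plasmid making up the difference. At your signal levels, that much quenching would make about 94% exclusion look like 100%, which is enough to change your choice.

1. Repeat the titration, giving every ratio a partner well that contains the same polymer concentration but no plasmid. This is the essential addition. Keep the dye, buffer, incubation time and warming identical.
2. Read the samples (S), their partners (P), dye in buffer (B) and naked plasmid with dye (D) on one plate.
3. Work out the quenched fraction, q = 1 − P/B, for each concentration. If it is zero within error everywhere, your original blank was adequate.
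4. Calculate relative dye accessibility as 100 × (S − P)/(D − B), and subtract it from 100 to get exclusion. B stays in the denominator because the naked plasmid wells hold no polymer.
5. Check that the corrected curve levels off, then choose the lowest ratio on that plateau that meets your 95% criterion, allowing for error.
6. Confirm binding at that ratio by gel retardation. If you also need compact particles, use light scattering, since dye accessibility does not measure how much DNA is condensed.

Please don't just adjust the old readings by 25%. The evidence for that figure is preliminary and the mechanism is unknown, so you need your own partner wells. Even their subtraction is approximate, because polymer bound to DNA may quench differently from free polymer, and intercalated dye may be dimmed too.

These copolymers can complex DNA well despite quenching, so N/P 2 may yet pass. Treat it as a candidate until the new plate is read.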